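A larger glowing patch in a zebrafish pacemaker reporter looks like a larger pacemaker. In fish lacking both nr2f1a and isl1, that reading is wrong: the pacemaker is missing, and much of the glow comes from cells of the heart's outer layer, which also express the reporter.

Immunologists meet something similar when they deplete neutrophils through Ly6G. Eosinophils in allergic lungs often bear the same molecule and can be lost too, probably directly. Both tools pick up a second cell type outside their familiar setting.

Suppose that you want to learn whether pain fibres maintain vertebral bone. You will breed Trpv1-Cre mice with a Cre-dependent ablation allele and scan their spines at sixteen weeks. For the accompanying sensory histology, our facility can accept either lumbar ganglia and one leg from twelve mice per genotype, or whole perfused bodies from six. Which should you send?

Your conclusion rests on one gene identifying one class of cell throughout development. Any other class that shares it is liable to be removed unnoticed. Here your eosinophils are proprioceptors, and any effect that their loss has on spinal loading would be credited to pain fibres. The zebrafish remedy applies: establish both where the affected cells are and what they are.

Send whole bodies. Trpv1-Cre recombines before birth in proprioceptors that serve back muscles and contact median motor column neurons. These differ molecularly from limb proprioceptors, so no number of normal legs can establish sparing.

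Request separate parvalbumin/Runx3 counts for T6-T9 and L3-L4, absolute counts of innervated endings in erector spinae and leg muscle, and VGLUT1 bouton counts in the median and lateral motor columns, all against littermates.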